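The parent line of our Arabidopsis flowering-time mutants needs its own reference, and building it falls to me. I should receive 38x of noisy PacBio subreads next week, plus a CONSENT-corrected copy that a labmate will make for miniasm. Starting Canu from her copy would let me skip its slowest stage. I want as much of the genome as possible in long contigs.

Skipping that stage would cost me roughly a third of the assembly and over nine tenths of the NGA50. However good her miniasm contigs turn out, they won't show that her reads suit Canu. Letting Canu correct the original subreads avoids both losses. I'll also suggest that she compare her result with miniasm on raw reads plus polishing, judging contiguity and base accuracy, since many correctors fragment that assembler's output too. For my run, I'm booking enough cluster time for the whole Canu pipeline on the raw subreads.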